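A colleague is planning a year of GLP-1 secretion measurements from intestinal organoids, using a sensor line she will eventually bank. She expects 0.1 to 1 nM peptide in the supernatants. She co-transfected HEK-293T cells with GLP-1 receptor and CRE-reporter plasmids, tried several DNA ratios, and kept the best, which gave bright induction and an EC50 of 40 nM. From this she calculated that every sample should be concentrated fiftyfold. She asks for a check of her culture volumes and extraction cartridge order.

Hold the order, because the volumes and cartridges all depend on an EC50 that may not describe the banked line. Transient co-transfection can understate sensitivity by two orders of magnitude or more, enough to make the whole concentration step unnecessary. Uneven plasmid uptake is the suspected cause. Trying several ratios leaves that unevenness in place, and brightness at saturation reveals little about low doses.

She should integrate the receptor and recalculate from the selected pool.

1. Clone the constitutively expressed receptor into a selectable Sleeping Beauty transposon, ideally with the reporter in a second one under another marker.
2. Treat 600,000 cells for 16 hours with 500 ng receptor plasmid, 2,000 ng reporter plasmid, 250 ng transposase plasmid and 12 µg polyethyleneimine.
3. Select for roughly ten days, starting at 5 µg/mL blasticidin and 2.5 µg/mL puromycin as the markers require. An untransfected dish must die.
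4. Expose the pool to vehicle and 1 pM to 10 µM GLP-1 in triplicate for about 24 hours, first transfecting the reporter if needed. Include transient and receptor-free cells with matching reporter, medium and timing.
5. Fit Y = Bottom + (Top − Bottom)/(1 + (EC50/c)^h), with c the concentration and h the slope. Require both plateaus and compare log EC50 between independent runs.
6. Spike organoid medium with 0.1 to 1 nM peptide and look for graded signals exceeding the vehicle mean by three standard deviations.

If the pool passes, she can assay supernatants without concentrating them. If it is borderline, she should screen a few dozen clones. Only a remaining shortfall warrants cartridges or a genetic amplifier. Large gains have not been established across receptors, so her budget must rest on her own measurement. The final line also needs checking with an antagonist and over several passages.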